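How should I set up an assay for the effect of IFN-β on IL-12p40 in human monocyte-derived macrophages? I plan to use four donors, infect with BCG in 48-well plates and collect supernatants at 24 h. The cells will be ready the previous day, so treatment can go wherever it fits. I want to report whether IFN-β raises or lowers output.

Best answer: Your cells will receive two signals, and you have left the interval open. A signal that restrains a response as it begins can strengthen it when given well beforehand, possibly by priming the cells. Choose the gap between IFN-β and BCG for convenience, and you could report a direction that holds only for that gap.

In mouse macrophages with M. tuberculosis, IFN-β near infection lowers IL-12p40 and TNF-α, whereas an 8–12 h lead raises both, despite increasing IL-10. For your cells this is only a suspicion, so test it. Add IFN-β, starting with 2 ng/ml, at 12, 8, 4, 2 and 0 h beforehand. Keep washes identical, then infect and harvest everything together. Divide each value by that donor's untreated infected control, and report a direction for each lead. Any receptor-deletion experiment will need its own prediction.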